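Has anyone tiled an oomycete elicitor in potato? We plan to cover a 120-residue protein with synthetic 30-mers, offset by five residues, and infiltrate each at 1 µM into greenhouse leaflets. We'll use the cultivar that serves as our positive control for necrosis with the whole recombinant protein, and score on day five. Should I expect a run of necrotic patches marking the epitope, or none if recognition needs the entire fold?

People will ask whether your cultivar can recognise the elicitor, but its response to the whole protein settles that. My hesitation is that both your predictions assume that a loose fragment reveals everything its sequence can do. A piece can contain the right residues and still fail an assay, perhaps because it is short-lived or seldom takes the right shape.

In Nicotiana benthamiana, free peptides from one fungal elicitor family can trigger reactive oxygen species (ROS) without necrosis, while the same segments kill at 1 µM when attached to a carrier. For your protein in potato this is only a suspicion. Still, it allows a third outcome, in which a short epitope exists, every patch stays green, and you wrongly conclude that the entire fold is needed.

Don't exclude a region because its peptide fails to kill. Use the tiles in a luminol leaf-disc ROS assay at 1 µM, retesting negatives at 10 µM. If they identify a core, express it behind His-tagged maltose-binding protein (MBP), with and without four native flanking residues on each side. Compare the uncleaved fusions with the exactly matching core peptide at equal molarity, well above the whole protein's half-maximal dose in potato. Include MBP alone and the full-length fusion, in three independent experiments. If the free core kills reliably, carry on with peptides. If only fusions do, map necrosis with fusions.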